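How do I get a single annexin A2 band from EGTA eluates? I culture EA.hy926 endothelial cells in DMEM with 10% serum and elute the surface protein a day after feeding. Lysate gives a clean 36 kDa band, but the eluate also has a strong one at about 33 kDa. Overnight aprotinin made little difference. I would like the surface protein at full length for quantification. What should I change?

Aprotinin deals with plasmin, but your fragment may come mostly from a chymotrypsin-like protease, probably in the serum. Each enzyme leaves a product near 33 kDa, so simply swapping inhibitors will leave fragments too.

Strip off the existing protein with 10 mM EGTA in calcium- and magnesium-free Hank's (4°C, 20 minutes). Refeed with **30 µM freshly added chymostatin and 0.66 µM α2-antiplasmin together**, and elute within 24 hours. Probe with a C-terminal antibody on a gel that separates 30–36 kDa, next to lysate of stripped cells. You want barely any signal beneath the top band.

The evidence is only qualitative and from one line, so include untreated and single-inhibitor wells, both stripped and unstripped. If a fragment sharpens or shifts, suspect the unblocked enzyme. A chromogenic chymotrypsin substrate will help you check your serum.

When quantifying, remember that plasmin inhibition can increase annexin A2 release on membranes. Clear the medium (2,000×g, 5 minutes), pellet them (17,000×g, 30 minutes), and blot those too.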